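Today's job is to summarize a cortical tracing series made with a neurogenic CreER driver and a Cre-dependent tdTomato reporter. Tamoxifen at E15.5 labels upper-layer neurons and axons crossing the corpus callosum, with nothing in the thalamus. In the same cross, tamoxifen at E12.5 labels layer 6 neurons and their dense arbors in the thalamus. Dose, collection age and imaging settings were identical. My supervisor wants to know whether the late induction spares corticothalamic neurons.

An empty thalamus would mislead me if this reporter couldn't display corticothalamic cells, because tagged neurons would then be invisible in every mouse. If that were unknown, I'd test it where those cells are abundantly tagged and repeat the induction with another reporter. Here, the E12.5 brains already show those cells and their arbors under identical conditions, so an extra cross is unnecessary. I'll count labeled neurons by layer, score matched thalamic sections in each animal, and report that E15.5 induction captures upper-layer neurons without detectable corticothalamic labeling.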